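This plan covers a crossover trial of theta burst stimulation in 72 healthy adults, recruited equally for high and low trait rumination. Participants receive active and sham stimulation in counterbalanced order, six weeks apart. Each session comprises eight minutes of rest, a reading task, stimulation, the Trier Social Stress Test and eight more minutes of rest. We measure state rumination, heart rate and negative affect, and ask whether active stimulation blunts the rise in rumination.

Rumination will be rated after each rest and immediately before stress. At session two, we expect only a few percent to rise reliably above resting baseline, and perhaps a third of high ruminators to finish reliably below it. Because scores may fall before stress starts, this alone will establish neither failure nor reversal. These expectations come from narrow evidence and need checking here.

Induction will be assessed against both baselines within each session and trait group. Heart rate and affect will not substitute, since they can rise without rumination. Reliable change will equal (post − pre) / (SD × √(2 × (1 − r))), with baseline standard deviation SD and scale reliability r fixed across sessions. We will count increases above 1.96, decreases below −1.96 and unchanged cases.

We will compare baselines across sessions and model treatment order, because an effect that flips with order suggests a session effect. A first-session comparison between groups is prespecified, with its own power calculation. It will carry our conclusion if, against both baselines, second-session increases are near the chance rate of 2.5% and the mean does not rise.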